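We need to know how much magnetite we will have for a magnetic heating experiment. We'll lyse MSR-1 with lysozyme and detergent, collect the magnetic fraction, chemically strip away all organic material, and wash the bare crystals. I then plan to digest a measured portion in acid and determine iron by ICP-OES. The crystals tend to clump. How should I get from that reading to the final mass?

You can convert the iron directly. The reading becomes questionable as a measure of yield when whole cells remain, as they do after incomplete enzymatic lysis followed only by magnetic washes and a sucrose cushion. Your stripping treatment destroys leftover cells, and the washes remove their soluble contents. What you digest is the mineral you will use.

1. Record the volume of the crystal suspension.
2. Mix it thoroughly and immediately withdraw replicate portions, so that settling does not skew the sampling.
3. Digest them completely. Clumping does not hide iron from the acid.
4. Run the digests with a reagent blank and iron standards in matching acid.
5. Multiply the blank-subtracted concentration by the dilution factor and the remaining suspension volume to obtain the mass of iron available.
6. Divide by 0.724, the mass fraction of iron in magnetite.

There is no need for a cell count or a different lysis method. Report the result as your final magnetite mass and use it to prepare the heating samples.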